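How much can happen to a control group? Psychologists who induce detachment by mirror gazing may give their controls a nature video. But watching it alone in dim light also makes many people feel detached, and the mirror's effect looks smaller than it is.

Microscopists meet something similar when they use plain buffer to set the threshold for a neuron's response. Sensitized cells can react to the squirt itself, lifting the threshold until real drug responses go uncounted. In each case, the baseline already contains some of the effect being sought.

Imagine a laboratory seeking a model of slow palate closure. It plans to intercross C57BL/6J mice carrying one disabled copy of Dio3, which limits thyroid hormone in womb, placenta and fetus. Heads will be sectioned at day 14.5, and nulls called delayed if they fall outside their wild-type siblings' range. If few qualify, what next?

Normality is being defined by individuals who live in the experimental conditions, and if those conditions move them, the standard moves too. The siblings resemble the video watchers, and their range resembles the inflated threshold. Every lagging sibling makes a lagging null harder to detect, so a useful model might be abandoned.

Genetically normal fetuses in Dio3 intercrosses can indeed be delayed or malformed, probably because the pregnancy exposes them to altered hormone levels. The next experiment should therefore include simultaneous matings between wild types of the same colony, age and breeding history. Let their offspring define the normal range. Score every palate blind, compare the crosses as well as the siblings, and never merge the two wild-type groups. Then examine further litters near term to distinguish late closure from a persistent cleft.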